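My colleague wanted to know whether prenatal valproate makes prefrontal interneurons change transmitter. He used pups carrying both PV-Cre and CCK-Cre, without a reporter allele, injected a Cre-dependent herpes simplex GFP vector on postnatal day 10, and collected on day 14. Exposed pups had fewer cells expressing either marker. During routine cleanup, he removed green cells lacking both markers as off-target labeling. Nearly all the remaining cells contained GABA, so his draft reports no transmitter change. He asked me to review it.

The cleanup may have removed the very neurons he was looking for. Cells that recently stopped showing marker transcript and protein can retain enough Cre to switch on a virus. Keeping only marker-positive cells selects those that stayed the same, and could conceal most or all of a switch. I would ask for five things.

1. He should determine how often Cre-positive cells express a marker in age-matched controls. A good driver can still leave up to roughly a tenth unmatched.

2. Above all, he needs to stain for Cre itself in exposed and control pups on day 10. One series should include the marker proteins and another their transcripts. For each animal, he should divide Cre-positive cells lacking both markers by all Cre-positive cells. A larger fraction in exposed pups, with similar Cre totals, would indicate that affected neurons were available to the virus. Other ages would define the window.

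3. He should keep his vector, which expresses within days. An AAV would probably be far from its peak at collection.

4. He should restore every deleted cell, then score the whole green population for markers, GABA and VGLUT1. These are transduced cells that had sufficient Cre between days 10 and 14. He cannot say whether any one of them lost its marker before injection.

5. He should measure leak directly in Cre-negative pups and examine death with apoptosis staining and total neuron counts. He can then calculate (exposed minus control labeled, marker-negative cells) / labeling efficiency. A value below the regional loss of marker-positive cells suggests incomplete capture.

Retention has only modest support, from neonatal mice, and its mechanism and duration are unsettled. Should his staining show Cre falling along with the markers, he will need an earlier injection or a permanent lineage label.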